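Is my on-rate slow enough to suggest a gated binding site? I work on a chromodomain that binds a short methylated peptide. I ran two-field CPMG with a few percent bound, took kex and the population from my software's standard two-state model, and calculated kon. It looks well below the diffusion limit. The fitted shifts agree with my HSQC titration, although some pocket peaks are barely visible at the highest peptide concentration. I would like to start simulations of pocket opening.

Recalculate kon with the population fixed by your titration and the bound R2 floating before you simulate anything. Your faint pocket peaks suggest exchange between bound conformations, provided leftover free-bound broadening cannot explain them. See whether warming restores them.

Such exchange raises the bound R2. Standard software equates the two R2 values and lowers the population instead, leaving the shifts right. Kd can end up around ten times too high, making association look misleadingly slow. That size rests on little evidence, so check your fit's Kd against the titration.

Get Kd from titration lineshapes or fast-exchanging peaks under matching conditions. With total protein P, total peptide L and S = P + L + Kd, lock pB = [S − √(S² − 4PL)]/(2P). Use a Bloch-McConnell fit with common kex, one |Δω| per residue, and independent free and bound R2 for each residue and field. Your on-rate is (1 − pB)kex/Kd.

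Repeat over plausible Kd values and concentrations, and quote koff from both models. If slow association disappears, so does this argument for gating.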